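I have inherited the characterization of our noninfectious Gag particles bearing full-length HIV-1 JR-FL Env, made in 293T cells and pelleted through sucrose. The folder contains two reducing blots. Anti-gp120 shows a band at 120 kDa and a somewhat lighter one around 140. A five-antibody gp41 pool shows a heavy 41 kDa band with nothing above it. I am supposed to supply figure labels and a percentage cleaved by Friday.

I should pencil in the upper band as probable gp160 and test it with 2F5, which recognizes the membrane-proximal external region. That heavy gp41 signal cannot reassure me, because even a pool can miss precursor. Nor does 140 kDa rule it out. If I wrongly call it gp120, its entire share gets added to my percentage.

First I'll confirm the epitope in our plasmid. Then I'll probe at 2 µg/ml, with Gag-only particles and a comparable load of known gp160 alongside. Faint specific staining of the upper band, with the lower unstained, would support precursor. An empty lane means nothing if the standard is empty too.

I also want a complete PNGase F digest of reduced, denatured particles, read with anti-gp120. Glycoforms should collapse to about 60 kDa, while gp160 would leave another product around 90. GNA at 2 µg/ml ought to prefer precursor.

Only then will I calculate 100 × lower/(lower + upper) from unsaturated anti-gp120 signals minus background. I'll call it approximate, and note that pelleted vesicles could contribute precursor.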